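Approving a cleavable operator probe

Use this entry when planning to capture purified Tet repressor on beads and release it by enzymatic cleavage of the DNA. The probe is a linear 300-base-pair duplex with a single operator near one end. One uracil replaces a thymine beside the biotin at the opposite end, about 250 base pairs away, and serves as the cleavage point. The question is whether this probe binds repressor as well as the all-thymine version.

1. Locate the uracil, because its position determines the interpretation. Inside an operator, similar affinity can conceal a changed complex, as happens at one position with phage 933W repressor in vitro. Here it lies far beyond the bound protein's reach, and every operator methyl remains.
2. Titrate both probes under matching conditions, so that their dissociation constants are comparable.
3. Take agreement at face value. No conclusion about methyl recognition is involved, so cytosine variants and footprints are unnecessary. If the constants match, approve the probe.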